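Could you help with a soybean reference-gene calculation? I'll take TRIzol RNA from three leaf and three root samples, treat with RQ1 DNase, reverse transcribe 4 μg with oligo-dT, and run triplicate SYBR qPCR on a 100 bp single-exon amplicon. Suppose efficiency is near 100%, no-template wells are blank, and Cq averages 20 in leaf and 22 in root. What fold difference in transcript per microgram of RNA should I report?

Your single-exon amplicon would also amplify from genomic DNA, which no-template wells can't reveal, so it is worth estimating how much that could add. A Cq of 22 corresponds very roughly to tens of thousands of copies. If a well receives cDNA from 100 ng of RNA, even 1% DNA contamination would supply only about a thousand haploid soybean genomes, and RQ1 should cut that by a further large factor. Even with a duplicated locus, this is far too little to create or hide a two-cycle gap. A no-RT well at least five cycles later than each sample would confirm a contribution of about 3% or less.

Leaf and root can also differ in their mRNA share of total RNA, particularly because leaves contain abundant chloroplast rRNA. That matters for a per-cell comparison, but it is simply part of the per-microgram quantity you asked for.

With doubling each cycle, the ratio is 2^(22−20), so report about fourfold more transcript per microgram of total RNA in leaf than in root. On that basis, this gene is not a stable reference across the two tissues.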